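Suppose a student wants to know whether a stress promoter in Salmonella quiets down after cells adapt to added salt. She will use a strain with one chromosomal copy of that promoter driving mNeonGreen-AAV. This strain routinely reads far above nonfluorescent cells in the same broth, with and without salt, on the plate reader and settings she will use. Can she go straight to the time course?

A hasty verdict would reject this strain for pairing AAV with a single gene copy, and would waste a working reporter. Working through the signal shows why.

A reading R is background B plus reporter signal S, so S = R − B. If untagged protein gives a signal U and the tag leaves a fraction f of it, then S = fU. The reporter is usable when S clearly exceeds the scatter in B.

On plasmids, AAV and LVA leave f somewhere between a sixth and a little over half. At one chromosomal copy, in at least one Salmonella strain, they leave no detectable S even with a strong promoter. Plasmid brightness therefore cannot guarantee a chromosomal signal. Since the outcome also varies by lab, a new construct calls for starting with the slower ASV tag and measuring untagged, ASV and AAV versions in place.

Here S is already known to be large for the same promoter, strain, conditions and instrument, which is what that comparison would establish. She should keep AAV, subtract background as usual, and run the salt time course.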